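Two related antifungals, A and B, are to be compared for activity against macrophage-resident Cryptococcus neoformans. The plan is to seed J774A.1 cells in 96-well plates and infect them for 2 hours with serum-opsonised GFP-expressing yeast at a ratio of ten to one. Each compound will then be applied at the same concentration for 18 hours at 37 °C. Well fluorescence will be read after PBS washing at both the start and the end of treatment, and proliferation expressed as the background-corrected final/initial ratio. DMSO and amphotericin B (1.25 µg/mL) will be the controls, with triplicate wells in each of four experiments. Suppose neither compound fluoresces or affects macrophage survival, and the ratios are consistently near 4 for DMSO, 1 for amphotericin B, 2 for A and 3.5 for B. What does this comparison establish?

GFP fluorescence tracks yeast biomass, and washing removes most free yeast, so the ratio measures net growth of the macrophage-associated population. Loss of host cells could mimic inhibition, but survival is unchanged, and neither compound adds fluorescence of its own. The DMSO wells show about two net doublings, while amphotericin B holds the burden level. Against these controls, A allows about one doubling and B about 1.8, leaving final burdens roughly 50% and 12% below vehicle. A therefore restricts macrophage-associated Cryptococcus more effectively than B at this concentration, although less completely than the amphotericin B control. Concentration–response curves would then show how large the difference in potency is.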